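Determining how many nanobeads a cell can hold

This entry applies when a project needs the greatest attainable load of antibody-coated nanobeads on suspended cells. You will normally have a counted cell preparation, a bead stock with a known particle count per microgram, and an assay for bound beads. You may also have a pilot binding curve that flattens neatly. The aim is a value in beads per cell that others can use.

1. Combine a million cells with 70,000–200,000 beads per cell in 100 µL of cold PBS with BSA, which reduces sticking.
2. Hold at 4°C for 30 minutes to limit internalisation, mixing gently every 10 minutes.
3. Centrifuge at 300 × g for 10 minutes, remove the supernatant and repeat with fresh beads. This step matters most. One incubation may reach only half of capacity with about 95% of beads free, possibly because few bind well. Waiting longer is unlikely to help.
4. Stop parallel samples after one to five rounds, wash twice and assay. Report capacity where the count stops growing, often around round three. Label single-incubation values as apparent plateaus at their dose.
5. Treat antigen-negative cells identically, because nonspecific binding builds with time.
6. Include one incubation of equal total dose and duration, because evidence that replacement beats a larger dose is limited.
7. Treat 0.91 × 4R²/r², for cell radius R and bead radius r, as a rough ceiling. It is uncertain severalfold, so agreement cannot prove saturation.

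Routine separations that already recover enough cells need no extra rounds.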